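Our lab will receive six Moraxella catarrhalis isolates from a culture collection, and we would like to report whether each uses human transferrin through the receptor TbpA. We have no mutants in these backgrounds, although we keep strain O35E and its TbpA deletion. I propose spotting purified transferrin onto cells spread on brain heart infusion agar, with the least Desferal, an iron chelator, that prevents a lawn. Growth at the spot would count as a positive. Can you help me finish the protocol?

Your positives would show that the preparation supports growth, without identifying the route. In O35E on this agar, 20 µg/ml Desferal prevents a lawn while the TbpA deletion grows on transferrin as well as its parent. It takes 30–50 µg/ml to stop the mutant, and the parent still thrives there. If your isolates share that behaviour, they could score positive without a working receptor.

With no matching mutants, try 50 µg/ml first. Spread 100 µl of each log-phase culture at OD600 0.05, without starving it of iron. Add 5 µl of iron-loaded transferrin at 50 mg/ml and a separate buffer spot, then incubate overnight at 37°C under 5% CO2. Run the O35E pair alongside to check your plates and protein. If an isolate fails, step the Desferal down before calling it negative.

The O35E pair cannot fix the threshold for another isolate. That takes the isolate's own receptor mutant, plated with its parent at 10, 20, 30, 40 and 50 µg/ml to find where only the parent grows. For now, report growth at the stated concentration and describe receptor dependence as unverified.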